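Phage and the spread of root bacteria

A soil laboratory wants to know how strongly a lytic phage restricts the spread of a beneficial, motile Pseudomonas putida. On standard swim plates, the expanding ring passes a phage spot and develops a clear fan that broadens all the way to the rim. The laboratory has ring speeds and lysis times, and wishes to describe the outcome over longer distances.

Repeat the assay on a 24-cm plate before reporting lasting exclusion. Attractant left uneaten in the fan can draw its flanks together until only a slender infection accompanies the front. Closure can take on the order of 15 cm, well beyond a standard dish. The evidence covers few phage-host pairs, so check your own as follows.

1. Passage cells from the leading edge until their speed is stable, since faster mutants distort fronts.
2. Inoculate near a corner in 0.2–0.3% agar. Spot phage about 2 cm ahead, trying several doses on separate plates, and cover with mineral oil.
3. Photograph for about 48 hours, or longer for slow swimmers. Subtract successive images to distinguish the front from lysis behind it.
4. Plot the gap at the front against time. Accept a steady state only when width levels off and infection and front move equally fast.

For prediction, build a reaction-diffusion-advection model. The first two choices matter most, because omitting either can produce a fan that never closes.

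1. Represent nutrient R and attractant a separately.
2. Use L ≈ 1/CV² consecutive infection stages, where CV is the latent period's standard deviation divided by its mean. A CV of 0.25 calls for 16 stages.
3. Set lysis rate to ηf and burst size to 1+βf. Here f = R/(R+K), K is the growth half-saturation constant, and η and 1+β are the nutrient-rich values.
4. Let infected cells feed and swim but not divide. Use drift χ∇ln[(1+a/a₋)/(1+a/a₊)], with sensing limits a₋ and a₊.
5. Fade out phage reactions below one virion per grid cell.
6. Fit responsiveness χ and bacterial diffusion to front speed, check successive shapes, and predict another layout without refitting.

Transport can fail in stiffer agar or, according to simulations, when infected cells steer poorly. These conclusions apply to days on uniform agar and do not cover soil, evolving resistance or temperate phage.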